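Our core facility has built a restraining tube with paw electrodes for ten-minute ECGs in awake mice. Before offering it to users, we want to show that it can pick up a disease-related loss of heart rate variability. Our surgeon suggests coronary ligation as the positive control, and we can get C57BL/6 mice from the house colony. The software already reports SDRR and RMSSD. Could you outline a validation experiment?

Build your positive control on C57BL/6 × 129 F1 hybrids. Restrained C57BL/6 mice have so little variability that even a large infarct may barely lower it, so a perfectly good instrument could fail your validation. Hybrids start about three to four times higher and can lose roughly 60–80%. Both backgrounds end up at similar values, which means the starting level sets your signal.

1. Obtain hybrids such as B6129SF1/J, of both sexes, at three to six months old.
2. Expect to lose about half of those infarcted. Allow 2.5 males or two females per survivor, adjust for your surgeon's record, and add shams.
3. Before any surgery, acclimatise the hybrids and a few house C57BL/6 mice as your users would, then record for ten minutes in the new tube. Proceed only if hybrid variability is severalfold higher. This is the decisive check, because results differ between laboratories.
4. Record before and ten minutes after intraperitoneal atropine (0.5 mg/kg) plus propranolol (1 mg/kg). The strain gap should vanish if it is autonomic. A drop in RMSSD alone does not qualify a strain, since blockade roughly halves it in both.
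5. Size the groups from the pilot's spread, assuming a fall smaller than 60%. The infarction evidence rests on one laboratory's Cre transgenic lines and unoperated controls, so purchased hybrids against shams may show less.
6. Compare ligated and sham mice on days 3, 7, 14 and 28. Leave out day 1, when surgery and buprenorphine distort the recording.
7. Judge the instrument on SDRR and RMSSD. Mean heart rate may stay level because chronic infarction slows the heart's intrinsic rhythm, which may offset sympathetic acceleration.

When you advise users, explain that this choice of strain is specific to variability and need not apply to arrhythmia or remodelling work.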